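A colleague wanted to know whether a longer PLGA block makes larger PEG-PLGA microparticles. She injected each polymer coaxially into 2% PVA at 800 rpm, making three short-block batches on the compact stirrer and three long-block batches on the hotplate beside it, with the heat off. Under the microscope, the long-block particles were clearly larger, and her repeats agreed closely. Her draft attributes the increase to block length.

That conclusion must wait, because the stirrer changed with the polymer. Two models set to identical rpm can give mean diameters about a third apart. Close repeats merely share their stirrer's bias, and calculating an implausibly large speed mismatch would not clear the equipment, since rpm does not measure delivered agitation. Evidence on this bias is thin, so she must measure her own. She should make both polymers on both stirrers, three batches each, and check that the increase appears within each stirrer. Meanwhile, her draft should say that both factors changed.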